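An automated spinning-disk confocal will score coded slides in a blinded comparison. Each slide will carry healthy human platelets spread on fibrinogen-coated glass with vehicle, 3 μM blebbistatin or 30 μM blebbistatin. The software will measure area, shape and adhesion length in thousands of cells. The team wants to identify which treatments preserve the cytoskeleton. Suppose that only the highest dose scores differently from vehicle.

Question 1. Does the lower dose preserve the cytoskeleton?

No. In such platelets, 3 μM blebbistatin lowers actin intensity per bundle width, dims myosin IIA clusters and produces larger vinculin nanoclusters with fewer localizations each. Confocal morphology registers inhibition only above roughly 16 μM, and adhesion length hardly moves.

Question 2. Why do blinding and large cell counts not solve this?

They reduce bias and noise, but the instrument still measures shape, which stays normal while packing loosens. Partial inhibition probably leaves enough myosin activity to maintain the outline.

Question 3. What should decide the classification?

Super-resolution comparisons of groups stained together should decide it. Use τSTED to obtain cumulative actin intensity across each bundle divided by its width, plus the median intensity of thresholded myosin clusters. Use STORM with DBSCAN inside adhesions to obtain vinculin cluster area and localization density. On the team's own setup, expect lower actin intensity per width at 3 μM than in donor-matched vehicle. Clear no treatment if that difference is missing, and when it appears, list the 3 μM group as altered despite its normal score.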